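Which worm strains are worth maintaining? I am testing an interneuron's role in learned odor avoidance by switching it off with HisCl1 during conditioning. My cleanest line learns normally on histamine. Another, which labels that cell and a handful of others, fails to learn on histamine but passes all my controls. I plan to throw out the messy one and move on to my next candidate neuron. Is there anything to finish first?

Best answer: Save the messy one! Your clean line may learn because other cells stand in for the silenced one, or because its silencing is weak. Find a second promoter that overlaps the messy pattern only in your candidate. Use it to drive sense and antisense HisCl1 RNA, injecting both plasmids at equal concentrations into the messy strain, then retrain on histamine. Recovery of learning implicates your neuron despite the clean line's result. Run a parallel knockdown of the GFP reporter to see whether the effect stays in that cell.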